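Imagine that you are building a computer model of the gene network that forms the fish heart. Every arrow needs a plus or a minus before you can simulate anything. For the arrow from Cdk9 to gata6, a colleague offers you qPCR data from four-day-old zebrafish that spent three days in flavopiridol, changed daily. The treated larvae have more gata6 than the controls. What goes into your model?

Most people enter a minus, and that could invert their predictions. Replacing the drug does not ensure that inhibition lasts. By day four, larvae can have more Cdk9 and normal phosphorylation of its target, polymerase II Ser2, while gata4, initially depressed, overshoots. With other CDK inhibitors, a message in human cancer cells can bounce back within a day even without that recovery. So ask for gata6 and phospho-Ser2 measurements a few hours into treatment and at harvest, against same-age controls. Take your provisional sign from the earliest sample showing clearly reduced phosphorylation.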